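Round, empty holes in a section of a bone graft look just like fat cells. In grafts grown from cells implanted in gel, however, they can contain no fat at all, and are probably pockets of leftover gel. Without a stain for fat, counting them credits the graft with tissue it never made.

We remind facility users of this because a familiar shape can have several origins, and a count based on shape includes them all.

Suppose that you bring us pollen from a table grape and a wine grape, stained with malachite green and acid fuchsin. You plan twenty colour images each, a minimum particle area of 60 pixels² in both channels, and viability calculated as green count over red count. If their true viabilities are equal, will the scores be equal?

Your settings accept any sufficiently large round object, so they can overcount in the same way. The counterpart of the empty hole is a small stained blob, probably extruded cytoplasm, beside the viable grains of some cultivars. It registers only in green. If one grape has more blobs, it will reproducibly appear more viable.

You can usually avoid extra staining by giving each channel its own minimum. Keep red low enough to retain aborted grains, and put green just below the smallest viable grain of either cultivar. Values of 60 and 100 pixels² are starting points, to be derived again for your optics. Finally, check on overlays that every green object is a whole grain also counted in red.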